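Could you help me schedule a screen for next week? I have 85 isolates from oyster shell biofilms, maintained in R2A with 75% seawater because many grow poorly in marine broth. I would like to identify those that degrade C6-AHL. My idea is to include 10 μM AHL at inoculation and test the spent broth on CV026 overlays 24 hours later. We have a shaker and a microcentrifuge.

Keep your R2A for growth, and move the cells into phosphate-buffered saline (PBS) before they see AHL. Even sterile seawater R2A can eliminate the purple response, which would make all 85 look active.

On Monday, start a cell-free incubation of 10 μM AHL in PBS. Plate it on Tuesday, and inoculate your isolates on Wednesday if the halo is strong.

On Thursday, pellet 0.5 mL of each turbid culture (7,000 × g, 5 minutes). Wash away the R2A and suspend the cells in 0.5 mL of 1× PBS with 10 μM AHL. Shake at 150 rpm and 30°C, including uninoculated PBS with and without AHL.

On Friday, confirm a pH below 7.5 and put equal volumes of cleared supernatant into 6 mm wells in your overlays. Incubate at 30°C and score on Saturday, provided the incubated AHL control is clearly purple.

Follow up hits with heat-killed cells and mass spectrometry, and suspect an artifact if almost everything scores. Record negatives as "not detected," since washing removes secreted enzymes and PBS may stress marine cells.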